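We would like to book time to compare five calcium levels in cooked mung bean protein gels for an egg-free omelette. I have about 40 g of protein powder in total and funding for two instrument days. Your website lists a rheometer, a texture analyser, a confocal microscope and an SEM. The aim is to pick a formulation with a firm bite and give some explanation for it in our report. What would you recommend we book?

I would book one day on the texture analyser and one on the confocal, about a week apart.

1. Use the texture analyser to choose the formulation, since compression to fracture is your closest measure of bite. Test five or six cylinders per level, about 15 mm wide and tall, at 1 mm/s to 75% strain. Include cooked egg as a target, and test everything at serving temperature. Photograph a cut face at each level too.
2. Use the confocal to explain the result. Image the lowest, best and highest calcium levels, stained with rhodamine B, to see whether the network becomes finer or breaks into coarse clumps.

Powder is your main constraint. Assuming it is 80% protein, 30 g of gel at 12% protein takes 4.5 g. Five levels therefore use about 23 g, leaving enough for a small setting trial and fresh batches of those three for imaging and a repeat compression check.

Try 0, 5, 10, 20 and 40 mM calcium at matched pH. Degas before gently stirring in the calcium, since it can thicken the mix enough to hold bubbles, which merge on cooking and may soften the gel. Cook in sealed, cut-off syringes at 90 °C for 30 minutes the day before, and weigh any released water, because weeping gels can seem firm but eat rubbery.

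Choose the rheometer instead of the confocal if setting temperature matters more than structure, or if the softer gels show more holes. An unchanged storage modulus (G′) would then point to defects rather than a weaker network. I would skip SEM, as drying or freezing can distort these wet gels.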